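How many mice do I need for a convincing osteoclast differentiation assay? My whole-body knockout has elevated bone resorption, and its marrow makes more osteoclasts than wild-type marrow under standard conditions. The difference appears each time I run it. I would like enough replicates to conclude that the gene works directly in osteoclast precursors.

Marrow cells bring the effects of their former surroundings into the dish. Your two groups differ both in genotype and in the stroma, cytokines and hormones they experienced. That second difference alone can generate the full phenotype, so no number of mice will justify your conclusion.

Instead, obtain a floxed CreERt2 line and keep the donors free of tamoxifen. Split their macrophages between vehicle and 4-hydroxytamoxifen, trying 300 nM for 72 hours first. Process Cre-negative littermates identically. Check excision by genomic qPCR, then differentiate across RANKL doses that include a submaximal one. Take the treatment effect in Cre-positive cultures, subtract that in Cre-negative cultures, and see whether the confidence interval is compatible with your knockout's increase.

Recovering the increase supports direct action. Ruling it out despite efficient excision points towards other cells, which lineage-restricted Cre lines can identify. Bear in mind that culture can miss early developmental roles or those needing absent signals. The evidence for carry-over is also narrow, so test your gene before assuming either answer.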